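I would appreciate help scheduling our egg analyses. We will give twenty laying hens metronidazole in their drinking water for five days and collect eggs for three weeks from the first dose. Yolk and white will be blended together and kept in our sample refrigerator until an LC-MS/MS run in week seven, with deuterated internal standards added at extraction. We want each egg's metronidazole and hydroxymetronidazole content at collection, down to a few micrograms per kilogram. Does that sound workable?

Change the storage before you begin. A month in the refrigerator typically removes more than half the metronidazole from this material and about three quarters of the hydroxymetronidazole. Your weakest samples could read as blank. The deuterated standards will correct for losses from extraction onwards, but cannot account for the preceding weeks.

Here is the plan I would follow.

First, blend each egg on collection day, divide it into dated aliquots and put them straight at −20 °C. Brief chilling is fine for any that you extract that same day.

Second, replace the week-seven run with runs in weeks three and five, taking the oldest samples first so that none waits over a month. Both compounds are stable when frozen for that long. At three months you would be down by about 15% for the parent and 20% for the metabolite.

Third, if overnight or weekend refrigeration is unavoidable, test it beforehand. Make several separate, unspiked homogenates in your usual way from eggs with low but clearly quantifiable residues. Measure both compounds in triplicate, hold aliquots at 4 °C and −20 °C for the longest delay you expect, and measure again with fresh standards. If all agree with their starting values within assay variation, you can use that routine. If even one chilled batch drops, freeze on arrival. If frozen aliquots drop as well, check the assay and reduce storage time. This will reveal a loss without telling you its cause.

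Finally, if a rack is accidentally refrigerated for weeks, its original concentrations are beyond recovery. Do not scale the results up by a typical loss, or expect a lower detection limit to restore them. Freeze the remaining material, describe its storage in your report, and list positives as minimum values and negatives as inconclusive. Everything frozen promptly and run on schedule can be reported as measured.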